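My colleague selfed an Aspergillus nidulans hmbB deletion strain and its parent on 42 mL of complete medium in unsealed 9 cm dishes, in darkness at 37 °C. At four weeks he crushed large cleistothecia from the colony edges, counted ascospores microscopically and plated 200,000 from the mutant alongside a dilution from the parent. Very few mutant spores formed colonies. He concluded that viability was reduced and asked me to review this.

This mutant's fertility is understated when plates are taped or poured to ordinary depth, because its cleistothecia then stay tiny and nearly empty. His dishes held 42 mL and were unsealed, and he sampled large perimeter bodies at a sensible age, so that concern does not apply. His conclusion stands, since poor viability persists even when the mutant fruits well. He should calculate 100 × colonies / ascospores plated for each strain and report both percentages with the culture conditions and harvest age.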